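Electroporation is meant to load RNA into tiny membrane vesicles using an electric pulse. When the vesicles are held on beads, however, the beads take up RNA too, and some survives washing. Cargo reads high, and pulsed samples resemble unpulsed ones.

Something similar troubles microscopists following protein into the nuclei of opened cells. The protein clings to leftover cytoplasm, making import look weak by comparison. In both cases, material on a supposed bystander gets counted in the result.

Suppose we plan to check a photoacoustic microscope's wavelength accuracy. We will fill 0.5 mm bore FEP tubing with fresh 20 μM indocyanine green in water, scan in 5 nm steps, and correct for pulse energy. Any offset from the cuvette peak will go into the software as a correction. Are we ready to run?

Our bystander is a wall closely surrounding a dilute solution. Molecules that collect there still give signal, like RNA on beads or protein on cytoplasm, but they needn't keep their spectrum. On PTFE, this dye adsorbs and apparently aggregates, giving a ring-shaped image, more nearly equal bands and a peak about 20 nm too red. FEP is a related plastic, so we can only suspect it, but we risk adjusting a healthy instrument.

First add identical tubes of copper and nickel sulfate, matched to the dye's peak absorbance. Calibrate with copper and compare nickel with its cuvette curve. Look at each tube in cross-section, since a ring in the dye alone points to the wall. If nickel agrees and the dye doesn't, leave the wavelength axis alone and test another container.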